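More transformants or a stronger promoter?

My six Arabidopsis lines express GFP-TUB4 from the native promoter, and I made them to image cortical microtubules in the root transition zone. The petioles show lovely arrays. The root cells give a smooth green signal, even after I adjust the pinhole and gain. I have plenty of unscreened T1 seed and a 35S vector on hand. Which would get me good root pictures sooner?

Skip both and mutate Thr166 to alanine, counting from tubulin's first methionine. Wild-type GFP-TUB4 incorporates poorly in roots in line after line, and 35S expression stunts seedlings and lowers survival. T166A gets the fusion into root microtubules, probably by preventing phosphorylation there, though that mechanism is unconfirmed in plants.

Keep your promoter, retransform and screen about ten lines directly in the transition zone, confirming filaments with an independent label. Normal growth is reported only qualitatively, so check root length, skewing and twisting against untransformed seedlings. Validate any dynamics with another marker.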